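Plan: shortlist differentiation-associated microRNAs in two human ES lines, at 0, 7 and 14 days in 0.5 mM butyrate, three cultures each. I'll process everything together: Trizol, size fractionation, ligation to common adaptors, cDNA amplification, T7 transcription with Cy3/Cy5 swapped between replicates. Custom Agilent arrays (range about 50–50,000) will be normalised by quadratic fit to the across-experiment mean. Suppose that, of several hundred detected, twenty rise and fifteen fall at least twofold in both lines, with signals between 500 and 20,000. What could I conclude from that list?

Adaptor ligation is the step that stands out, because ligases favour some microRNA sequences and structures over others, sometimes by orders of magnitude. Amplification and probe affinity add further biases. Could these manufacture the list? They would have to treat the same microRNA differently at different time points, and do so consistently across cultures and both lines. Here the biases depend mainly on sequence, and all samples are processed together with the same adaptors. A microRNA captured poorly on day 0 will be captured about equally poorly on day 14, so the factor largely cancels in the fold change. It does prevent ranking different microRNAs by abundance, which the shortlist doesn't require.

The array readings are also well placed. Signals of 500 to 20,000 sit tenfold above the floor and comfortably below saturation, and swapping dyes guards against a label preference appearing as a consistent change. Quadratic normalisation assumes that most microRNAs stay roughly constant. With only 35 of several hundred changing, split fairly evenly between rises and falls, that assumption is reasonable. A smooth fit of this kind also has little scope to shift a few probes twofold while leaving others of similar intensity alone. Random amplification noise is unlikely to repeat in the same direction across three cultures in each of two lines.

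I can therefore take the list as a sound shortlist: twenty microRNAs that rise and fifteen that fall at least twofold, relative to the overall microRNA pool, during butyrate-induced differentiation in both ES lines. Near-identical family members can be grouped where the probes cannot distinguish them. I'll rank the candidates by size of change and consistency between replicates, use days 7 and 14 to separate early from late responders, and take the strongest forward to test whether they influence differentiation.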